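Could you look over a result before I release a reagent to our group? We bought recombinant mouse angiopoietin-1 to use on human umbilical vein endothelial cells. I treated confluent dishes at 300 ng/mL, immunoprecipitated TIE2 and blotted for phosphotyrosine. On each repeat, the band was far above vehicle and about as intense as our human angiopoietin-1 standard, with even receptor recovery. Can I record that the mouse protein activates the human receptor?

A blot averages phosphorylation over all the TIE2 in the cells. That matters when a weak ligand activates only a little receptor at cell-cell junctions, leaving a nearly flat lane. You would then need to image the junctional ratio of phosphorylated to total TIE2 before calling it inactive. Your band, however, is reproducibly as strong as the human standard, so averaging has not hidden the response. The blot is sufficient. Normalize phosphotyrosine to recovered TIE2 as usual, note the cells, lot and dose, and release the protein as active.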